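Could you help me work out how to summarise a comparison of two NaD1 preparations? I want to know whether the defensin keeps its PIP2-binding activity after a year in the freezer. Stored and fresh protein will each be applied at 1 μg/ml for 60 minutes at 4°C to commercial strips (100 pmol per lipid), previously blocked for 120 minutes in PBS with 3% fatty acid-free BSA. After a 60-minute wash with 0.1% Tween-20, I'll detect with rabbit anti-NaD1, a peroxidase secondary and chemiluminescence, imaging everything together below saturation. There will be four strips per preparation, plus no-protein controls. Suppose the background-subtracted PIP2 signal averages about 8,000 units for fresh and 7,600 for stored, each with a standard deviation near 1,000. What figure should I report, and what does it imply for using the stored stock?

The signal comes from NaD1 that survives thawing, stays in solution, binds PIP2, withstands washing and is recognised by the antibody. Protein lost to precipitation or tube walls would lower the stored signal, as would damage to the binding site or epitope. Inactive protein should mostly wash away. Substantial losses are unlikely for this small, disulfide-stabilised defensin, and your numbers suggest none.

Pure immobilised PIP2 could support binding that a bilayer would not. However, both preparations meet the same surface, and PIP2 is an established NaD1 ligand. To mislead you, storage would have to damage bilayer binding selectively, which seems unlikely.

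The spots could also fill with protein, hiding a loss even with an unsaturated camera. At roughly 0.2 μM NaD1, some compression is possible, so the ratio describes binding signal at this concentration and need not equal the fraction of active molecules.

Report stored binding as 95% of fresh, with an approximate 95% confidence interval of 74–116%. The difference is 400 units with a standard error of about 710 (p ≈ 0.6). There is no detectable loss, and it is reasonable to use the stored stock for PIP2-binding work, although a decline of up to about a quarter is not excluded.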